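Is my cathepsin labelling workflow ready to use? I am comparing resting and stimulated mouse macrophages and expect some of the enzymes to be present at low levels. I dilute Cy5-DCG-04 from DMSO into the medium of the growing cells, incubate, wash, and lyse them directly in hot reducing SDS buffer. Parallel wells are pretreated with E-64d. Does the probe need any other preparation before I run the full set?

No, dilute it as planned. Extra preparation matters when scarce proteases are labelled in detergent extracts. There, the probe's ethyl ester may persist and produce mostly nonspecific bands, so an hour in 10 mM NaOH and 10% DMSO to make the free acid can help.

Your probe goes onto living cells. The ester helps it get inside, and their esterases then release the acid for you. Hydrolysing it beforehand would hinder entry. Keep the stock as supplied, load equal protein, and compare the bands that E-64d suppresses between your two conditions.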